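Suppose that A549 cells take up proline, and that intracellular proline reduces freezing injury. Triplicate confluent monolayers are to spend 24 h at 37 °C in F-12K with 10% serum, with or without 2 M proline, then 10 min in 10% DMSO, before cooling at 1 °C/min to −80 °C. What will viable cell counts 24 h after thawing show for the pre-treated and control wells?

The pre-treated wells will contain almost no viable cells, while the controls should show some recovery, although probably modest, as is usual for frozen monolayers.

Proline may protect against freezing, but the cells must first survive loading. Adding 2 M raises the medium from roughly 300 to over 2,000 mOsm/kg. Water leaves within seconds to minutes, far faster than proline can enter, and a day at 37 °C under this stress will kill or detach nearly all the cells before cooling begins. The controls avoid that injury and still receive protection from DMSO.

To test the benefit of proline, try roughly 50–200 mM and count viable cells before freezing as well as afterwards.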